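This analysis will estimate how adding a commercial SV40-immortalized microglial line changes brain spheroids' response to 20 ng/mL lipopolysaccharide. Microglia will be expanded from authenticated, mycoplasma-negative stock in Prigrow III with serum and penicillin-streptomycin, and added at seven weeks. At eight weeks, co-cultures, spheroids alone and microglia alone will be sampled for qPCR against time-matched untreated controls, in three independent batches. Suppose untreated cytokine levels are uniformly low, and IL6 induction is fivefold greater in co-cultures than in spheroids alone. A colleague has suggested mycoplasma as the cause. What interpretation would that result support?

A fivefold greater induction will be read as evidence that adding this microglial line increases the cultures' IL6 response to lipopolysaccharide. This is biologically expected, since microglia are the main brain cells that sense lipopolysaccharide through TLR4, and conventional neural spheroids contain few or none.

Mycoplasma could undermine that reading if it entered with the microglia and stimulated or primed the cultures. Its lipoproteins activate TLR2, and penicillin-streptomycin would not reliably suppress it. However, the stock is authenticated and mycoplasma-negative, so an infection would have to arise afterwards and affect the co-cultures across three independent batches. An infection active enough to drive a fivefold difference would also be likely to raise cytokines in the untreated co-cultures and microglia, yet these are uniformly low. Low baselines do not strictly exclude contamination, but nothing here points to it, and a much simpler explanation is available.

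The result will therefore be attributed to the added microglia. We will calculate induction against each culture type's time-matched untreated control, compare the conditions within each batch on the ΔΔCt scale, and report the ratio with its confidence interval across the three batches. The microglia-only cultures will show how strongly the line responds by itself. The supported conclusion is that adding these cells makes IL6 mRNA induction by 20 ng/mL lipopolysaccharide about five times greater in eight-week spheroid cultures.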